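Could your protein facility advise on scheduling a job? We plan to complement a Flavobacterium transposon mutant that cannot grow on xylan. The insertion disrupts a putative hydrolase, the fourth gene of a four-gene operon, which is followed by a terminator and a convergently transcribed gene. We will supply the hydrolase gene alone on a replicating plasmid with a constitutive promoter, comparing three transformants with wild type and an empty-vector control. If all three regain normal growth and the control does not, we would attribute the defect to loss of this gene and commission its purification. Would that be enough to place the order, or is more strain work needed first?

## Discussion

Could the insertion be silencing something downstream? That is the usual worry with a transposon. Here the gene is last in its operon, a terminator follows, and the next gene points the other way. I see little room for polarity. Could the insertion destabilize the upstream transcript or interfere with that neighbor? Possibly, but supplying only the hydrolase would not normally repair either problem. Full rescue would argue against both.

What else separates the mutant from wild type? It might carry a second mutation. But the empty-vector strain shares that background, along with the plasmid backbone and selection. If it still fails on xylan, those features do not explain the rescue. Could a transformant have picked up a suppressor? One might, but three doing so while the control stays defective is unlikely.

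Does the constitutive promoter make the comparison unfair? It may produce more enzyme than normal, and excess enzyme can sometimes bypass a different defect. Yet this is the very gene the insertion disrupts. For a bypass to mislead you, its loss would have to be harmless while its excess fixed an unrelated lesion. Nothing you describe points that way. Could secreted enzyme feed neighboring cells? It could, but that would still be rescue by this gene's product.

What would remain unknown? Rescue would show that the gene is needed for growth on xylan under your conditions. It would not show which bond the protein cleaves, or whether it acts on xylan itself. Those are questions for the purified protein, so they give me no reason to delay.

I am confident that the planned test is enough. If all three transformants regain normal growth and the empty-vector control does not, place the order. No further strain work is needed first.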